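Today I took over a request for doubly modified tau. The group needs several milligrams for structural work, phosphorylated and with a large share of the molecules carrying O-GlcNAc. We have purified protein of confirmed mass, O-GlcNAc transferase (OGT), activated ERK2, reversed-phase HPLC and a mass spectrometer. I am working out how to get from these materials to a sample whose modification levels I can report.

The natural plan is to phosphorylate, glycosylate and purify at the end, but that leaves me with the crude reaction's sugar occupancy. Although heavy phosphorylation helps OGT modestly, even a handful of phosphates prevents detectable enrichment on C8. Mixed phosphoforms probably obscure the sugar's slight effect on retention.

I will therefore begin with unmodified tau at 0.8 mM, 10 µM OGT and 10 mM UDP-GlcNAc, held at pH 7.6 and 31°C for three days. After heating and clearing it, I will run C8 with 20–40% acetonitrile in 0.1% TFA over 25 minutes, cutting narrow fractions. Each fraction's added mass over 203 Da gives its mean sugar count. Poor fractions must be freed of acid, then sent around again. About a third of the input should end up enriched.

That pool gets ERK2 and Mg-ATP for five hours at 37°C. Total phosphorylation, the further gain over 80 Da, should barely suffer, though sites near the sugar may. The net advantage over the opposite order is not well measured, so I will record crude and final occupancies.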